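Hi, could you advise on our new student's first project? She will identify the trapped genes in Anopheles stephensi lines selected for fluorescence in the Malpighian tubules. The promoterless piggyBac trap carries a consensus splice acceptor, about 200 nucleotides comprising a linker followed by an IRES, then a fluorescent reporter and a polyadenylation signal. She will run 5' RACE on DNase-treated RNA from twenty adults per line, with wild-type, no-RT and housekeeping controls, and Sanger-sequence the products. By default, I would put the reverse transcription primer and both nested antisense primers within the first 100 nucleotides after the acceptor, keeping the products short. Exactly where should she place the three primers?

In 5' RACE, all three primers must bind sequence retained in the mature fusion transcript. If splicing uses the intended acceptor, the first 100 nucleotides qualify. The lines, however, were selected for fluorescence, which establishes that the reporter is expressed without establishing which acceptor was used.

That distinction matters because of the IRES. Its origin is not stated, but commonly used mammalian viral elements generally work poorly in insects. If this is one of them, a correctly spliced transcript may give little fluorescence. A transcript spliced to a cryptic acceptor near the reporter, dropping the linker and most of the IRES, could instead be translated directly or as an in-frame fusion. Screening would then enrich for such events even if they were otherwise uncommon. Whether this happened here is a guess, but the default primers would miss those transcripts entirely. The wild-type and no-RT controls detect spurious products, and the housekeeping control checks the RNA and chemistry, so none would explain the failure.

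Moving the primers into the reporter adds only about 200 nucleotides to the final product, well within the reach of RACE and Sanger sequencing. Any retained IRES could impede reverse transcription, but a stretch this short should be manageable with a standard thermostable enzyme. Dilution of tubule RNA in whole adults affects both designs equally, and nested PCR should compensate. Reporter primers also capture either splice form and reveal the junction actually used.

The default thus carries a real and cheaply avoided risk of missing the transcripts responsible for the fluorescence. All three antisense primers should go in the reporter coding sequence. Counting from its start codon, the reverse transcription primer belongs at about 250 to 275, the outer PCR primer at 150 to 175, and the inner primer at 80 to 105, leaving enough room for a clean read across the junction.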